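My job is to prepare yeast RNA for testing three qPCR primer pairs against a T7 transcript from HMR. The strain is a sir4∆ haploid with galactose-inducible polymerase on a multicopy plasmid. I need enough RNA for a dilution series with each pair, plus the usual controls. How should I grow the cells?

An overnight galactose culture is the easy choice, though it means a single harvest long after induction. Early effects can be gone by then, just as mineral in cell-laden gels implanted under mouse skin can disappear before a late scan. At silenced HMR, repression of T7 polymerase slips from about 200-fold at two hours to a few-fold with continuous galactose, which is why protection is measured soon after inducing raffinose cultures.

That loss needs a barrier to begin with. My strain has no Sir4, so HMR is already unsilenced and there's no protection to erode. I'll grow it overnight in selective 2% galactose, harvest once in log phase, and run all three dilution series from the same random-primed cDNA.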